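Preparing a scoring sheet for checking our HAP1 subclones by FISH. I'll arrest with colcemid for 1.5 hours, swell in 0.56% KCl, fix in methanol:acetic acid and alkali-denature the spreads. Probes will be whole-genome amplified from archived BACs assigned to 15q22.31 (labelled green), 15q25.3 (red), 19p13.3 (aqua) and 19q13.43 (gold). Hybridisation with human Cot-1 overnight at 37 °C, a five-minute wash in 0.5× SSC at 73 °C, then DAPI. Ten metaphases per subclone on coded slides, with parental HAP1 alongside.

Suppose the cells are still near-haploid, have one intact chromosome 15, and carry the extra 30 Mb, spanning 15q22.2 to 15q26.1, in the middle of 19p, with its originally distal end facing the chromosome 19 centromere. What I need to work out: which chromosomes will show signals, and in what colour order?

Let's follow a cell through. It enters mitosis, finds no working spindle, and waits for up to 90 minutes while its chromosomes shorten. We swell it, fix it and separate its DNA strands, none of which reorders the loci. Could condensation merge our signals? Green and red are roughly 20 Mb apart, and aqua should be roughly 10 to 15 Mb from the nearer inserted probe. Metaphase ordering becomes difficult at a few megabases, so we have room in reasonably extended spreads.

Now we follow a probe and ask whether it could settle somewhere else. Overnight, Cot-1 occupies its common repeats, and the hot, low-salt wash then removes poorly matched hybrids. Chromosome 15 has segmental duplications that could survive both steps, and an archived BAC can be mislabelled. But to give us a convincing wrong order, an off-target site would have to rival or replace the signal from a whole BAC, which is unlikely. We also have a built-in check, since green and red must sit at their expected positions on the intact 15, and aqua and gold at opposite ends of the 19, with parental cells for comparison.

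Then we draw the insert. Both 15q22.31 and 15q25.3 lie inside it, and red is nearer its originally distal end. That end faces the chromosome 19 centromere, so red goes inward and green goes towards the p telomere.

Our sheet should therefore show two labelled chromosomes. The intact 15 reads centromere, green, red, q telomere. The derivative 19 reads, from the p tip, aqua, green, red, centromere, then gold at the q tip. There is no separate normal 19. We expect two green loci, two red, one aqua and one gold per metaphase, each potentially appearing as a doublet on sister chromatids.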